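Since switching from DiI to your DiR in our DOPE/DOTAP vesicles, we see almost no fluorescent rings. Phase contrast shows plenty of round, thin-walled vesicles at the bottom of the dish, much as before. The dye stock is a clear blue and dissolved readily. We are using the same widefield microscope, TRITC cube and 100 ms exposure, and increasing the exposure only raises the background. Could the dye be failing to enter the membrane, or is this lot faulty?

The TRITC cube is almost certainly the problem, and nothing you describe suggests a faulty lot. DiI absorbs near 550 nm and emits near 565 nm, which suits that cube, but DiR absorbs near 750 nm and emits near 780 nm. You are barely exciting it and blocking its emission, so longer exposures only add background. The blue stock is normal, and DiR usually incorporates readily when mixed with the lipids before drying.

Use a Cy7 cube, with excitation around 710 to 750 nm and emission around 770 to 850 nm. Check that your lamp reaches that far, since many white LEDs do not, mercury lamps are weak there and heat filters can block it. Use a monochrome camera without an infrared cut filter, as you will see little or nothing through the eyepieces. Find the vesicles in phase contrast, start at 200 to 500 ms and refocus slightly for the longer wavelength. A Cy5 cube may give a weak signal, but a blank result with it tells you little.

For a quick check, dilute some stock to a few micromolar in ethanol and image a drop with the Cy7 settings. If it is dark, suspect the lamp, filters or camera first. An absorbance peak near 750 nm will confirm that the dye is intact. If the drop is bright but the vesicles are not, remake them with 0.1 to 0.5 mol% DiR added to the lipids in chloroform, protected from light, because dye added to water tends to aggregate. If the spectrum lacks that peak, send it to us with the lot number.

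If near-infrared imaging is not available, return to DiI, or use DiD with a Cy5 cube to free up the TRITC channel. If you need DiR for fusion, keep it and add about 0.1 mol% DiI as a tracer, although energy transfer to DiR may dim it somewhat.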